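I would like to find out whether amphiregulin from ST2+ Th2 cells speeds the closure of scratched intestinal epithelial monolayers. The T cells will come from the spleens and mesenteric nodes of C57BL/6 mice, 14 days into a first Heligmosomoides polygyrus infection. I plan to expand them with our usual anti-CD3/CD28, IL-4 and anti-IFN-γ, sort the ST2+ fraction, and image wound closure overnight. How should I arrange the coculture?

Change the expansion first, because yours will supply plenty of GATA3+ cells with almost no ST2 or amphiregulin. Anti-CD3/CD28 is the main obstacle, and adding IL-33 barely overcomes it. Drop both stimulating antibodies, the IL-4 and the anti-IFN-γ. Grow total CD4+ cells for five days in human IL-2 (100 U/mL) and IL-33 (25 ng/mL). Adding both IL-25 and TSLP (25 ng/mL each) gives more, less well characterized cells, whereas either alone adds nothing. Then sort live ST2+ cells and compare closure with amphiregulin-blocking antibody or isotype control, including monolayers without T cells.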